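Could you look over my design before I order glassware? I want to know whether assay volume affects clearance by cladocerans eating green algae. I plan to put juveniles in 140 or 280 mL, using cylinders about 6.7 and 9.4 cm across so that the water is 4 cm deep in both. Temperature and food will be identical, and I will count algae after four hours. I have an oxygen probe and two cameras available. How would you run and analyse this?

Your fixed 4 cm depth means that the larger vessel is relatively flatter: depth divided by diameter falls from about 0.60 to 0.43. That ratio affects grazing itself. In relatively tall water, cladocerans rest more, swim more slowly and clear less. Widening generally raises clearance and deepening lowers it, so your design could present a benefit of shape as a benefit of volume.

1. Above all, give both volumes the same ratio r. Calculate internal diameter as D = (4V/(πr))^(1/3) and water depth as h = rD, in millilitres and centimetres. At r = 0.4, order diameters of 7.6 and 9.6 cm. If you must compare with an existing assay, adopt its ratio.

2. Add a second ratio if you can, because proportional scaling still changes absolute depth and has not been directly tested. At r = 0.7, the diameters are 6.3 and 8.0 cm.

3. Prepare about six grazed vessels and six grazer-free controls per geometry. Equalise body size, starting food, intermittent mixing and animals per litre, for example with seven and fourteen juveniles. Avoid directional light and predator cues, which may override the pattern.

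4. Calculate clearance as V × ln(Cc/Cg)/(Nt), where Cc and Cg are final control and grazed densities, N is animal number and t is four hours. Test volume, ratio and their interaction.

5. Confirm that oxygen and control densities agree across shapes. Agreement rules out other explanations, but it leaves the behavioural effect in place.

6. Set your cameras at right angles, and calculate average speed as total distance over total time, including rests. Treat speed as supporting evidence only, since its correlation with clearance does not supply a correction factor.

7. Before replacing any established vessel with one of these, run the two side by side.

The evidence covers young Daphnia and Moina in water roughly 3–6 cm deep. If you later use much bigger vessels, measure the effect again.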